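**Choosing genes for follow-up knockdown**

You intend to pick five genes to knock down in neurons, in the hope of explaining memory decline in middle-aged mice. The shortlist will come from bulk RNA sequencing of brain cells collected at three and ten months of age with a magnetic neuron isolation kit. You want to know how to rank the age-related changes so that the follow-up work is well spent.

**Likely trouble:** Ranking by fold change can select genes that neurons barely express. The kit can leave endothelial cells or oligodendrocytes behind, and unequal carryover imitates an age effect. Some labs obtain at least 90% neurons while others do not, so test your preparation before collecting the cohort.

**Diagnosis:** At each age, compare sorted and unsorted cells by RT-qPCR. Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap should all drop steeply against Map2. Count cells and measure RNA too, since a ten-month brain may give only a few tens of thousands of cells after sequential isolation.

**Remedy:** For lingering Olig2, deplete with anti-O4 MicroBeads ahead of the kit's cocktail. For lingering Cldn5 and Pecam1, try CD31 MicroBeads alongside the anti-biotin beads. How much they help is unsettled, so compare markers and recovery in a split sample. A clean pilot needs neither addition. If either age gives under about 100 ng of RNA, use the same low-input library method for both.

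**Next step:** Sequence the cohort with that fixed protocol, and choose your five targets from those data.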